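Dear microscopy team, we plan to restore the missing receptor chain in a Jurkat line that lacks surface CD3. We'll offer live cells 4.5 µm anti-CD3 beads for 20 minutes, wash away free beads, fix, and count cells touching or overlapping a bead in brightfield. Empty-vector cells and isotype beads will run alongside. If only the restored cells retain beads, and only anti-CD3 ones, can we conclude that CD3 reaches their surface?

General stickiness would be most people's doubt, but your two controls cover it. Your images will also show association without telling inside from outside, which causes trouble when a conclusion depends on where a particle sits. Jurkat cells can engulf these beads efficiently, and in polarization assays an internal bead near the centrosome can be mistaken for a surface synapse.

Some of your beads may well be engulfed too. But your claim concerns capture, and a bead taken in through CD3 must first have met CD3 on the surface. It is as good a witness as one still outside. So yes, that result would support restored surface expression. Use brightfield as planned, and count every cell that retains a bead.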